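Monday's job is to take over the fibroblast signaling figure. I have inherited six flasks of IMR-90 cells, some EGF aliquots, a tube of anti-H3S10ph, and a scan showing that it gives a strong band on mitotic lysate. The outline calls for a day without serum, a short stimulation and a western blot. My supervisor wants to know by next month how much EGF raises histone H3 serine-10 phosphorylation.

First I need to ask which tails will gain the phosphate. In starved fibroblasts, the detectable rise is on H3 dimethylated at lysine 9, and that neighboring modification blocks many S10ph antibodies. My tube could give flat bands despite a real response. The mitotic scan cannot rule that out.

I'll order anti-H3K9me2S10ph as my main probe. Before using it, I'll spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose and require binding to the last alone.

After 24 hours of starvation, I'll give 750 pM EGF or vehicle for 30 minutes. I need matching cell cycle profiles, since mitotic cells would inflate the dual mark. Parallel BSA-blocked blots will get the new antibody, the inherited one and total H3, each within its linear range.

For acid extracts, I'll divide by total H3 and then by the mean vehicle ratio, keeping the marks separate. Findings vary between labs, so my pilot must show which form moves in our cells, as well as how many replicates I need.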